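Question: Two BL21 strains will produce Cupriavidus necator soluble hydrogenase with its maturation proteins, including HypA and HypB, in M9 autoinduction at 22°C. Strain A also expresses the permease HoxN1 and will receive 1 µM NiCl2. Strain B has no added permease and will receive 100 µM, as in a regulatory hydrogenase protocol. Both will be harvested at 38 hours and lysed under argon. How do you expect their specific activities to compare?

Model answer: Subunit dissociation in ageing cultures is a natural concern, but 38 hours lies within the recommended window.

The design sets a larger external supply against better delivery, using a dose from another system. These need not be interchangeable, because once a dose is sufficient, adding more may put nothing further into the product.

It is tempting to expect B's hundredfold nickel surplus to close the gap, particularly as the IPTG-induced regulatory enzyme can respond up to 100 µM. The soluble enzyme doesn't share that response, and the reason is unknown. Relying on it would sacrifice half or more of the attainable activity.

I expect about 4–7 U/mg from A, and 2–3 U/mg or less from B. Here 1 µM suffices even without a permease. More nickel partly offsets missing HypA and HypB, but cannot reproduce HoxN1's benefit. As results are inconsistent across labs, I would test this by growing both strains in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM, tracking growth, and selecting for each the lowest dose giving peak specific activity.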